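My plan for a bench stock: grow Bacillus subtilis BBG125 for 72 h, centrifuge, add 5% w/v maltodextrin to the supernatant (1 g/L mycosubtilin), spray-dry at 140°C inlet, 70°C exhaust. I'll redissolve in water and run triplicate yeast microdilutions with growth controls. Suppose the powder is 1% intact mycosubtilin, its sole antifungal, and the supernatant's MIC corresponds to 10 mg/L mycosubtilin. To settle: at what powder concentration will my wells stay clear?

A powder containing 1% mycosubtilin supplies 10 mg per gram, so 1 g/L reproduces the supernatant's MIC, provided the compound is equally available after drying. The stated content is plausible: 1 g of mycosubtilin with 50 g of maltodextrin gives just under 2% before medium solids and losses are counted. Because the 1% is intact material, any heat damage is already accounted for.

If yeast grew at the predicted concentration despite normal growth controls, the likeliest unseen step would be redissolution. Mycosubtilin has limited water solubility, and material left in sediment or on a filter would never reach the wells. About half would have to be lost to shift the result by one twofold dilution. Here it is dispersed in a readily soluble carrier along with the original supernatant solutes, and a 10 mg/mL powder stock contains only 100 mg/L, a tenth of what the supernatant already held. A loss that large is unlikely.

The controls would also miss an effect of maltodextrin, which might bind the lipopeptide or feed the yeast. At the expected endpoint, however, it contributes less than 1 g/L. That is osmotically trivial and adds little to a medium already containing roughly 2–20 g/L glucose. Its short, hydrophilic chains are also unlikely to sequester enough mycosubtilin to compete with the sterol-containing yeast membrane.

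The wells should stay clear at about 1 mg/mL of powder (1 g/L, final concentration) and above, within the usual one twofold dilution, using the same yeast, medium, inoculum and reading time as for the supernatant. A final series from 4 down to 0.125 mg/mL would bracket the endpoint. If an equal volume of inoculum is added, the expected MIC well should receive a 2 mg/mL solution.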